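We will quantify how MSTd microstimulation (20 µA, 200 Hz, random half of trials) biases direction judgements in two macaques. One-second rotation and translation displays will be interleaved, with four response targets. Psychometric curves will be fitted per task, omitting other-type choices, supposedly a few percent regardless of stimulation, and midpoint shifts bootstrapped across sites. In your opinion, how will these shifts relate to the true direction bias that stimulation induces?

Each shift compares stimulated and unstimulated trials from the same site and task. Random assignment balances attention, drift and the difficulty of interleaving, so the remaining concern is whether discarding other-type choices selects trials differently in the two conditions.

Equal exclusion rates do not guarantee cancellation. Stimulation could divert would-be preferred-direction choices to the other motion type, while control exclusions fall on the opposite direction. The size of this error is limited, however. Removing 3% of trials, all from one response, moves a 50% choice proportion by about 1.5 percentage points. Opposite selection in the two conditions gives about 3 points, or roughly 0.08 of the standard deviation of a cumulative Gaussian psychometric curve. That extreme case would matter only for a very small shift, and ordinary confusions, spread across both directions, would contribute much less. Substantial distortion would require stimulation to drive many choices to the other motion type, which the stated rates exclude and the four targets would reveal.

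The midpoint shifts should therefore closely track the true stimulation-induced direction bias within each task, in both sign and size. With shifts signed by each site's preferred direction, the bootstrap will estimate the mean bias across sites in these two animals.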